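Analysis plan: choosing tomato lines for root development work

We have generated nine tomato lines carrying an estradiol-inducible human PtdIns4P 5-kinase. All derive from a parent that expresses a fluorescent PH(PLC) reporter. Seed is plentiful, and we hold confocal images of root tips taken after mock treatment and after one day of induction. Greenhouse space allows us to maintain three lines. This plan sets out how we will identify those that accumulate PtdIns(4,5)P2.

Our only readout so far is PH(PLC) recruitment, and it has not been checked against lipid levels under this induction. In Arabidopsis roots, this sensor can remain cytosolic while a human 5-kinase converts much of the PtdInsP to PtdInsP2. Competition from endogenous proteins and rapid turnover are possible explanations. Whether tomato behaves similarly is unknown, so the images will not exclude any line. Direct lipid measurement will decide.

1. We will sample all nine lines and the parent, induced and mock-treated, with at least three replicates of three young seedlings.
2. Each sample will receive 10 µCi of ³²P-orthophosphate for about 20 hours. These conditions come from six-day-old Arabidopsis, so we will first confirm adequate labeling in tomato.
3. We will extract lipids, separate them by thin-layer chromatography, and quantify them by phosphorimaging.
4. PtdInsP2 and PtdInsP will each be divided by total labeled phospholipid. For both fractions, and for PtdInsP2/PtdInsP, fold change will equal the induced value divided by the mock value.
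5. A line will qualify if its mock levels resemble the parent's and both PtdInsP2 and the ratio rise reproducibly beyond the parent's response. Our provisional cutoff is twofold. It is unvalidated and will be adjusted to replicate scatter.
6. Qualifying lines will undergo dose and time series, in which product should rise as substrate falls. We will adopt the shortest adequate induction, since Arabidopsis roots can develop defects within 12 hours.
7. For supporting evidence, we will introduce the PtdIns4P sensor PH(FAPP1) in another color and look for a reduced membrane/cytosol ratio after induction. We will not rank lines with it.

Comparing the existing images with the lipid values will show whether PH(PLC) is informative in tomato. Our report will note that standard chromatography leaves isomers unresolved, that whole seedlings dilute local changes, and that phenotypes could also reflect PtdInsP depletion.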